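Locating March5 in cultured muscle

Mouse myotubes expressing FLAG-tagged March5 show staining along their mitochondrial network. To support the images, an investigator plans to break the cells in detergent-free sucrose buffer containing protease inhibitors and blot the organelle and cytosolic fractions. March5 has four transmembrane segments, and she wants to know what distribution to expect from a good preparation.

She should expect a band in both lanes. Despite its membrane anchors, March5 can detach substantially during fractionation, so predicting 90% or more in the pellet is unsafe. The ATPase p97/VCP may continue extracting it after lysis, and protease inhibitors would not prevent that.

Homogenize quickly on ice with the p97 inhibitor NMS-873 in the buffer, starting at 10 µM, and prepare a matched sample with vehicle. Leave the living myotubes untreated. After removing nuclei, collect a mitochondria-rich pellet at 3,000 × g and a peroxisome-rich pellet at 100,000 × g. Blot equal cell equivalents of the input, pellets and final supernatant for March5, TOM20, PMP70 and LDH.

Divide the supernatant signal by the sum of all three fractions, which should match the input. A smaller share with inhibitor points to release after lysis. Clean markers cannot settle the matter, because TOM20 can stay while March5 leaves.

The vehicle comparison matters because the inhibitor's benefit apart from the stepwise spins is unproven. Confirm the location in intact myotubes, ideally with an endogenous tag.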